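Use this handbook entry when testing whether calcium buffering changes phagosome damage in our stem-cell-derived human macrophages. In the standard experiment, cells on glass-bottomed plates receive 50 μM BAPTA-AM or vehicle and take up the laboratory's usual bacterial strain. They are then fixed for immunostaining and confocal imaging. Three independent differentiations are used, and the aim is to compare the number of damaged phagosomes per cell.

Most people would start by counting galectin-8 puncta. However, its recruitment can require local Ca²⁺ leakage, and BAPTA-AM can nearly abolish it on phagosomes that remain damaged.

1. Use galectin-3 to measure damage, because its recruitment survives chelation. Co-stain galectin-8 and a phagosomal marker.
2. Add a 50 μM EGTA-AM arm and uninfected controls for every arm. The slower chelator helps implicate fast signals, although off-target effects remain possible.
3. Choose a time giving clear, unsaturated galectin-3 labelling with vehicle, because this marker favours later, extensive damage.
4. Segment channels independently so that compartments lacking galectin-8 are retained.
5. Count galectin-3-positive compartments per cell, or fractions if compartment numbers differ. Subtract the uninfected mean from the infected mean, and compare arms within each differentiation to control for batch variation.
6. Report galectin-8 separately, including its frequency on galectin-3-positive compartments, because pooling would disguise failed recruitment as protection.
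7. Measure release of preloaded dextran if both markers fall or small lesions matter, because leakage requires no protein recruitment.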